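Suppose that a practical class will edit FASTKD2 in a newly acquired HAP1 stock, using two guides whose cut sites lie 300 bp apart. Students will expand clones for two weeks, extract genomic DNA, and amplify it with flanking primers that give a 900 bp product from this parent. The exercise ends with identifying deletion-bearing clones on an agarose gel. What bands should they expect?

A gene is being removed from cells in which its expression is unknown. This can mislead whenever a phenotype is used to infer function, since losing a silent gene should have no effect. FASTKD2 is undetectable in some HAP1 stocks, though laboratories' findings differ, so anyone studying its function should check the family in their own parent and clones against an expressing line.

This class, however, asks only whether a piece of DNA is gone. The parental product shows that the locus is present, and its length is the same whether or not it is transcribed.

Run the PCR as planned, with parental and no-template controls. Expect about 900 bp from clones that retain the segment, and score those giving about 600 bp as carrying the deletion.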